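Things labelled inactive are often only less active, and a sensitive system responds to what is left. Two cases from other fields make the point.

Electrophysiologists try to silence an anion current in white blood cells by replacing chloride with bulky gluconate. The channel passes some gluconate too, so the surviving current inflates the small cation currents they want to measure.

Plant biologists treat an inducible hormone-making gene as off until inducer arrives. Yet its leak alone can promote callus growth, so the uninduced baseline is high and the gene looks useless. In both cases, an assumed zero is large on the scale that matters.

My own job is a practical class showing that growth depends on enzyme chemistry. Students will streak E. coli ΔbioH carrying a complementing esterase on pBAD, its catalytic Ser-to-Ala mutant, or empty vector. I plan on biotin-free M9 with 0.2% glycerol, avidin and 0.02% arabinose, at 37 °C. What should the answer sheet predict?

I am tempted to write "no growth" for the mutant, but that is my own assumed zero. Alanine is my gluconate, a substitute that may still let something through. The bacteria are as responsive as the plant cells, needing only a few hundred biotin molecules each. On top of that, arabinose raises expression about 50-fold. The mutant may well grow, and the class would conclude that the serine is dispensable. I can't be certain, since some such mutants may be wholly inactive.

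The leak that troubles the plant experiment is useful to me, because basal expression on glycerol can be enough for a healthy enzyme. I'll pilot all three strains without arabinose, keeping avidin at 0.1 U/mL, and make that the deciding plate if the wild type grows well and the vector doesn't. The induced plate will sit beside it, and the sheet will say that growth only with arabinose is consistent with losing the nucleophile.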